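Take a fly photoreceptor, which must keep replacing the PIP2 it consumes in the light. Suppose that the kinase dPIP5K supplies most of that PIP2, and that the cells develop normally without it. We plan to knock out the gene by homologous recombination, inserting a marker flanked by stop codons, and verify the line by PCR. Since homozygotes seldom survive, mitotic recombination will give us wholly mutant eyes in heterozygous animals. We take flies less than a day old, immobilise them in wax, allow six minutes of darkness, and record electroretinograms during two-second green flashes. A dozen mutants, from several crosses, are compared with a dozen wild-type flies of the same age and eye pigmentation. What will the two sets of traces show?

I picture myself as one of these mutant photoreceptors. I have developed normally and am less than a day old, so I have had little time to degenerate. While the fly is handled and waxed down, room light activates my phospholipase C and consumes PIP2, which I replace poorly. Then I get six minutes of darkness.

Could that rest refill my membranes and hide the defect? My remaining kinase activity will restore some PIP2, so my first response to a dim flash could look comparatively good. To hide the defect altogether, though, that minor supply would have to rebuild my pool and then support repeated two-second flashes. Bright light turns over microvillar PIP2 very quickly, and I have lost my main source. I would expect the rest to soften the deficit without erasing it, while my wild-type counterpart recovers well.

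I also wonder about my chromosome. Mitotic recombination has made the arm distal to the exchange homozygous, including any stray mutation, and neither PCR nor several crosses of one line excludes that. But a passenger would have to disrupt phototransduction substantially while leaving development normal. That is uncommon, and the missing kinase already predicts a defect. Rescue with a wild-type transgene would secure the attribution, but this possibility does not change my prediction.

I therefore expect wild-type traces to show an on-transient, a large corneal-negative receptor potential sustained through the flash, roughly 10 to 20 mV in bright light, and an off-transient. Mutant traces should show a clearly smaller receptor potential, probably slower and less well maintained, especially with bright or repeated flashes. Their on- and off-transients should be reduced or absent, since these depend on photoreceptor output to the lamina. A residual response should remain because some PIP2 is still made.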